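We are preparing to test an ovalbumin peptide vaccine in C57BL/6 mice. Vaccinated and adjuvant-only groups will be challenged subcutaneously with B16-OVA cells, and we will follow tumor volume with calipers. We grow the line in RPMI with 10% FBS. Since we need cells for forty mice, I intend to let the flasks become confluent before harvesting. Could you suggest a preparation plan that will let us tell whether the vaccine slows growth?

The confluent flasks are what catch my attention. B16F10 cultures at about 80–100% confluence pellet black, and in at least one stock grown in DMEM and injected intradermally into C57BL/6 mice, those cells give smaller day 12 tumors than gray to white cells. A viability count does not screen this out.

Your line, medium and route are different, and the effect has not been demonstrated for them. Still, poor growth in controls would leave less room to see a vaccine benefit, and sparse culture is a cheap precaution.

1. Thaw in time for 3–5 passages before challenge, maintaining any selection your line requires.
2. Make the first split at 50–60% confluence. As a starting point, borrow the B16F10 density of 1.5 × 10^6 cells in 8 mL per 10 cm dish, scaled to your flasks.
3. Check daily and split before cultures pass 80%. Get your cell numbers by using more flasks.
4. Inspect the pellet at harvest, looking for gray to white, and require at least 95% viability. If your line is black even at low density, let confluence decide.
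5. If a previously pale culture darkens, try a fresh vial first. Nobody can yet promise that replating it sparsely would help.
6. Challenge both groups from one suspension, alternate between groups as you inject, and measure blind.

Should you need to use darkened cultures, test them beforehand. Give about five unvaccinated mice dark cells and about five pale cells, at equal viable doses by your subcutaneous route. Compare tumors on days 4 and 12. Keep the color requirement if the dark cells lag, and relax it if the two match over repeat batches.

For this challenge, set up extra flasks and harvest them all before they pass 80% confluence.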